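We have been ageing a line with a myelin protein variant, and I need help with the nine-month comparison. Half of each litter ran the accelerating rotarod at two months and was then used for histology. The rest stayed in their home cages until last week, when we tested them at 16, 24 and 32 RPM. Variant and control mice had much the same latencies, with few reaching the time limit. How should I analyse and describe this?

Use the ordinary comparison. Similar latencies become ambiguous when the animals being compared have been on a rod before, because learned skill can cover for poor coordination. Here the trained mice went to histology, and your nine-month data come entirely from littermates meeting the apparatus for the first time.

Fit latency against genotype, speed and sex, with mouse as a random effect, and inspect the individual trials before averaging. Describe coordination as not detectably different on this test at nine months, giving a confidence interval to show how large a deficit remains plausible.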